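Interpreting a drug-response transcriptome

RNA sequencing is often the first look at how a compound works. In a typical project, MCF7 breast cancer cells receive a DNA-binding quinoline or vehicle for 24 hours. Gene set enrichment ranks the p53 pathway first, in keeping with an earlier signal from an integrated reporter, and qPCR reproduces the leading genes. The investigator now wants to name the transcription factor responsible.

Sequence treated and vehicle samples from matched p53-knockout cells alongside the wild type. Enrichment identifies which genes responded, but cannot establish their driver. Intercalators that disrupt nucleosomes, such as doxorubicin, can activate integrated p53 reporters without p53, and at least one also induces the endogenous targets. Sequencing, qPCR and reporter can therefore mislead together.

Include an etoposide arm, where DNA damage occurs without histone eviction and target induction should require p53, and a CBL0137 arm, where induction should persist. Choose doses from a fine titration. Measure ethynyl uridine incorporation and normalize to cell number, for example with spike-ins, because library-size scaling hides global shifts.

For each gene and genotype, calculate treated/vehicle and treated minus vehicle. Assign dependence where knockout removes induction. Remaining induction indicates an independent component, although individual targets may still rely partly on p53. Follow it up with histone-loss and DNA damage assays.

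Transcriptome evidence for this effect is thin, and other groups' results are mixed, so check your control arms before interpreting the quinoline.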